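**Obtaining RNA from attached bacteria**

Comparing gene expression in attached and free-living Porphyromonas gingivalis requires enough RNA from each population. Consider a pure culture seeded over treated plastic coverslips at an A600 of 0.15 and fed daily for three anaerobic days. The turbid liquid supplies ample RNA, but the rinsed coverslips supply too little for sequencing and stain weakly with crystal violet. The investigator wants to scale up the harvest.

The telling detail is the starting density of 0.15. Although adding bacteria seems the natural way to harvest more, heavy inocula can suppress this organism's biofilm formation on plastic. Reseed at 0.01, using a stock volume equal to 0.01 × final volume ÷ stock A600. Keep the daily feeds, which this light inoculum tolerates well. Because the trend is only informally documented, compare densities from 0.003 to 0.3 by blank-corrected staining of rinsed coverslips before collecting RNA. Whenever growth is good but attachment poor, adjust downward first.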